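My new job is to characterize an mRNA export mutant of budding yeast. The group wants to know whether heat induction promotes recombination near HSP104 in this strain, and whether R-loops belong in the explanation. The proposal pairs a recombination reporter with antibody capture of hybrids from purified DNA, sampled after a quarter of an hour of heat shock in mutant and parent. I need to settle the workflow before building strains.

The hybrid measurement has to change. Antibody capture (DRIP) shows no induction at HSP104 after this treatment, even when a constitutive control gene is positive. Crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) does.

Are hybrids really there? I think so, and they might be too short-lived, too short or too few for DRIP. Could the enzyme instead be crosslinking to active chromatin without them? That is my second guess, and empty vector wouldn't reveal it. Each background therefore needs FLAG-tagged yeast RNase H1, a tagged hybrid-binding-deficient version and empty vector, all sampled with and without heat.

I'll hold the tet-off constructs silent with 5 µg/mL doxycycline and withdraw it for 16 hours. When cultures at 25 °C reach OD600 0.5–0.6, I'll add one volume of 49 °C medium and keep them at 37 °C for 15 minutes.

Next I'll fix 20 OD units at their culture temperature for 10 minutes, using 1% formaldehyde in 100 mM potassium phosphate, pH 7.5, and stop with 0.27 M glycine. After lysis, sonication and five minutes at 2,500 × g, 2% of the supernatant becomes input. The rest goes onto 25 µL anti-FLAG agarose overnight at 4 °C.

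The washed beads get 10 minutes at 65 °C in 100 µL of 50 mM Tris pH 8, 10 mM EDTA and 1% SDS. The eluate gets 16 µg proteinase K in 250 mM NaCl, for an hour at 42 °C and then 30 minutes at 65 °C. I'll purify the DNA, obtain percent input by qPCR, and compare mutant with parent on whatever induced rise exceeds both controls.

Overexpressed RNase H1 can itself dampen an R-loop-linked phenotype. I'll therefore build the R-ChIP strains for the hybrid question and make sure recombination is also scored in strains without the construct.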